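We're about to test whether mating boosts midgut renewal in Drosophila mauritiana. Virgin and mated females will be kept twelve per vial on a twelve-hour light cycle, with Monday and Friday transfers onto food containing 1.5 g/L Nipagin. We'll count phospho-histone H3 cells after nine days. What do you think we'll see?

Consider what else separates your groups: between transfers, one lives on disturbed food and the other on still food. When the control condition brings its own environment, that environment can provoke the very response you're testing for and erase the contrast.

Still food in melanogaster virgin vials can become coated with microbial slime, probably because larvae are missing, and this raises gut renewal. Your species may do the same. I'd guess that mating increases divisions, but you could see a tie simply because your virgins are stressed.

Look for that slime before accepting a tie. House a few vials of virgins exactly as planned and inspect them daily for a shiny, tacky layer. If you find it, start both groups on 3 g/L Nipagin with the same solvent, and transfer every day or two. The dose is a rule of thumb, so verify that it prevents film and that your flies survive and lay normally.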